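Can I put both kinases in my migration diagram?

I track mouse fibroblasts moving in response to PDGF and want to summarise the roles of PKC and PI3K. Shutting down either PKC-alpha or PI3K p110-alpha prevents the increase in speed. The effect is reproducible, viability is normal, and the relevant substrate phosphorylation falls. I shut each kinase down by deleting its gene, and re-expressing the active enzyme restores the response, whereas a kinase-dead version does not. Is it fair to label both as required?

Yes, label both as required for this response in your cells. Two apparent requirements can be misleading when they come from drugs with a common off-target. Go6983 and LY294002, for example, both reportedly affect L-type calcium channels, so hits with those would call for unrelated inhibitors, activators and direct channel blockers.

You removed the kinases genetically, so there is no inhibitor to act on a channel, and your rescues tie each defect to the missing kinase activity. Go ahead with the diagram, and show the deletion and rescue data beside it.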